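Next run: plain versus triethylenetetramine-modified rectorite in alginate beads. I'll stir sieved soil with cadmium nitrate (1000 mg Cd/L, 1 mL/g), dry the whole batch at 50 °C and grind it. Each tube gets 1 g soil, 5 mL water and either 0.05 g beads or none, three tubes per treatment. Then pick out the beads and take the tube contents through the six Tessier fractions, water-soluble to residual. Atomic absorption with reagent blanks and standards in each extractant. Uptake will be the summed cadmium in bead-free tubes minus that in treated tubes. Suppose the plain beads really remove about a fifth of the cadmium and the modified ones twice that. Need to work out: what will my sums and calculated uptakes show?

The spike supplies 1 mg of cadmium per tube. Could losses distort the differences? Cadmium is not volatile at 50 °C, nothing is drained off, and all tubes share one ground batch. The water and the residue are both measured, so cadmium shifting between fractions stays in the sum. Extraction losses should be similar across treatments: even 90% recovery would give uptakes of 0.18 and 0.36 mg, preserving the percentages removed.

My sums should therefore be roughly 1.0 mg without beads, 0.8 mg with plain beads and 0.6 mg with modified beads. Calculated uptakes will be about 0.2 and 0.4 mg, or 4 and 8 mg per gram of beads, showing the true twofold advantage.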